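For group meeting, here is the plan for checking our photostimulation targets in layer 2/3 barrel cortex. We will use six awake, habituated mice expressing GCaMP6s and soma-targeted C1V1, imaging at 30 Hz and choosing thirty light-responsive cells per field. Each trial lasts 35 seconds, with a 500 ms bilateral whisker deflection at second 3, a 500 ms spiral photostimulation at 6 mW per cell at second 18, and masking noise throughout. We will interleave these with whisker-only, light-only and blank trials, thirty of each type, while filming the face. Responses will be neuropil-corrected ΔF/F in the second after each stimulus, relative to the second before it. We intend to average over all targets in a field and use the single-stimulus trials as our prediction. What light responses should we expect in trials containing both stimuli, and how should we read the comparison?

The two stimuli share a trial, but their onsets are fifteen seconds apart, so what matters is whether anything from the deflection survives until second 18. Evoked spiking and inhibition should settle within about a second, and adaptation to one brief deflection within a few seconds. GCaMP6s is slower, but with a decay constant of one to two seconds, almost nothing will remain when our light baseline begins at second 17. Neither an elevated baseline nor indicator saturation from summed responses is a plausible concern.

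Arousal could last longer if the deflection sets off whisking. In habituated mice with masking noise, that seems unlikely to persist consistently, and we already have face video to see it. The deflection could also become a cue for the light, although whisker-only trials mean that light follows only half the time, just as it does without a deflection.

C1V1 desensitization might reduce responses over the session, but photostimuli are at least 35 seconds apart, and interleaving spreads any drift across conditions. There are also twenty seconds between a photostimulus and the next possible deflection. Stimulation artefacts, opsin activation by the imaging beam and our selection of responsive cells could all affect absolute amplitude, but they should affect light-only and combined trials equally. Averaging over targets could hide opposing changes in single cells, though we have little reason to expect any at this delay.

We can be fairly confident, then, that light responses in combined trials will match light-only responses within trial variability, and we should run the plan unchanged. Agreement across the six mice would mean that our targets respond reproducibly, with no detectable carryover from a deflection fifteen seconds earlier. It would say nothing about how sensory and optogenetic drive sum when they coincide, since these trials never make them overlap.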